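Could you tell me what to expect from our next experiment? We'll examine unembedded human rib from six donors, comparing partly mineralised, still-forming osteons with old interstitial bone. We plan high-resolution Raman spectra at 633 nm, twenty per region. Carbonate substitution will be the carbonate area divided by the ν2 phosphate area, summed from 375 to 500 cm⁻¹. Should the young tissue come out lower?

Thanks for sending the details. Your two regions differ in how much of the probed material is the substance you care about. When the remainder gives light at overlapping wavelengths, it pads the measurement, and pads it proportionally more where the target is scarce. Certain mutant bacterial spores seem well stocked with dipicolinic acid for this reason: they have hardly any, but something else absorbs the ultraviolet light used to measure it.

Your forming osteons have more organic matrix per unit of mineral, so their phosphate area will be the more inflated. As that is your denominator, expect their ratio to be pushed down. Young mineral may really contain less carbonate, but you would see a difference in that direction even with identical crystals.

The source is a matrix shoulder near 393 cm⁻¹, extending over about 380–410. Keep it out of the mineral area, and don't pin your baseline to it, or you'll subtract phosphate. Model 375–500 cm⁻¹ as four phosphate Gaussians plus an organic one restricted to 388–397 cm⁻¹. Establish centres and widths on the mean spectrum, then hold them nearly fixed for individual spots. Calculate each area as 1.0645 × height × full width at half maximum, and divide carbonate by the total of the four phosphate components.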